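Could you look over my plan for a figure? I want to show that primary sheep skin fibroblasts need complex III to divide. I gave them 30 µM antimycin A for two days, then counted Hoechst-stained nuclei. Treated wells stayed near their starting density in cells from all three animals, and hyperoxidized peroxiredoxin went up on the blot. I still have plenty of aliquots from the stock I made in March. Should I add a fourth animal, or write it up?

Antimycin A is a mixture obtained by fermentation, so at micromolar doses one lot can have effects that another lacks. Every animal's cells received your March stock, and a fourth would inherit its peculiarities too. The blot cannot settle this, because lots can oxidize peroxiredoxin equally yet affect growth differently.

Spend your effort on two more lots, including one from another supplier. Run all three beside vehicle in each experiment, over a dose range, in the same serum. Check by oxygen consumption that respiration stays blocked for both days. Measure EdU incorporation and Annexin V/7-AAD staining, calculate doublings as log2(final count/initial count), and plot each lot's difference from vehicle separately.

Keep your claim if every lot arrests the fibroblasts at doses that block respiration, ideally with myxothiazol agreeing. If they divide through a sustained block with any lot, inhibition alone is insufficient in your medium.

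The evidence for lot-specific arrest is limited and comes from rat H9c2 cells. Your fibroblasts may truly need complex III, and this comparison is how to find out.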